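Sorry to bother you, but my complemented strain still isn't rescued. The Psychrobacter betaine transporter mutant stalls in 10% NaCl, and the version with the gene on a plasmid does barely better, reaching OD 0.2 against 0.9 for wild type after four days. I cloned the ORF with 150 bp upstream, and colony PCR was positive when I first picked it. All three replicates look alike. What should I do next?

My first suspect is poor expression, since 150 bp may miss the promoter or its osmotic control region, especially if the gene sits in an operon. Before recloning, though, check that the plasmid is still there and intact, because the original colony PCR shows neither.

Plate a stalled culture with and without antibiotic, and sequence the whole plasmid recovered from the strain. Far fewer colonies on antibiotic means plasmid loss, which calls for fresh selection or chromosomal integration. A damaged insert means trying another clone, preferably on a low-copy vector, as transporters can be toxic.

Meanwhile, grow wild type and mutant with empty vector beside the complemented strain, at low salt and 10% NaCl, all with the same antibiotic and 1 mM betaine. If the wild type now stalls too, the problem is the vector or antibiotic at high salt. If only the complemented strain struggles at low salt, suspect overexpression.

If those checks are clean, reclone with 400 to 500 bp upstream, or use the operon's promoter. RT-qPCR after a salt shift can confirm weak expression and show whether your mutation has silenced downstream genes, which you would then need to include.

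Should that fail, restore the gene at its native locus. Continued stalling would point to a second mutation, and I would remake the mutant.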